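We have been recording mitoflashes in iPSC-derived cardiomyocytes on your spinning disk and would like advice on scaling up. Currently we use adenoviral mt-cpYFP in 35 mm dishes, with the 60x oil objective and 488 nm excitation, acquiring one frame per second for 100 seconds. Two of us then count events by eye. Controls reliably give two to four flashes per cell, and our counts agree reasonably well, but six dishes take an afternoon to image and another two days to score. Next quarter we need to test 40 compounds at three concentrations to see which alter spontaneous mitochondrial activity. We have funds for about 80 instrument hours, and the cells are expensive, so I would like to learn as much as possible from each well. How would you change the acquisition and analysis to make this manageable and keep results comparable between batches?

I'd move to glass-bottom 96-well plates, automated acquisition and automated scoring. Try a 40x/0.95 air objective with hardware autofocus to capture more cells without oil, keeping 1 Hz for 100 seconds at 37°C with CO2. First confirm that it detects flashes comparably to your 60x.

Your 120 conditions plus controls fit on three plates using inner wells. Two fields per well takes about four hours per plate, so three independent batches need roughly 36 hours, leaving plenty for piloting and confirmation. Stagger dosing to match exposure times.

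Add 10 to 20 nM TMRM and image both channels together. Flashes are pH responses to transient depolarisations, so a compound could suppress them while depolarisations continue. This coupling may not hold in every cell type, so check in your pilot that nearly all control depolarisations produce a flash.

Finish with nuclear and viability stains, and check hits for baseline shifts in cpYFP (pH) and TMRM (resting potential). Record beating too, as it alters metabolic demand and creates motion artefacts.

In Fiji or Python, segment cells, correct bleaching and detect local rises in cpYFP ΔF/F0, extracting frequency, amplitude, duration and area. Detect abrupt, reversible TMRM drops independently, and report both their frequency and the fraction with a flash, to separate effects on initiation from effects on the pH response. Tune on half your hand-scored movies, including some with TMRM, validate on the rest and the 40x pilot, then freeze the parameters.

Keep cell age, viral dose and laser power constant. Randomise positions, include eight vehicle wells and four FCCP wells (1 µM, to suppress flashes) per plate, and normalise to vehicle, treating batches as replicates. Confirm hits at 60x with full dose responses.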